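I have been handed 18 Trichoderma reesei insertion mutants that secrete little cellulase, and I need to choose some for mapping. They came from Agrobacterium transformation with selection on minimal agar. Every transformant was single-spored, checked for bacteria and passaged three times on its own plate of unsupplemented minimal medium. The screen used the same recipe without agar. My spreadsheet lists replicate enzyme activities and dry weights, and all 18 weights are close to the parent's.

The usual approach is to rank by activity per unit biomass and map the lowest producers, and its weakness is that starving strains can pass for specific mutants. That happens when transformants go straight from selection plates to rich maintenance medium. An auxotroph can survive minimal selection, possibly fed by untransformed hyphae or bacteria, and then produce almost nothing when cultured alone. With that history, I would purify the hits and compare their growth on rich and minimal media first.

These strains, however, have already grown alone through three passages without supplements, after purification. No neighbors were there to feed them, and stored nutrients would have been diluted away. They also reach normal biomass in the screening medium. A nutritional requirement does not explain their low activity, so supplement tests would add nothing.

I will go ahead and divide activity by dry weight, compare each strain with the parent, and map the insertions in those with the largest reproducible reductions. Complementation or independent deletion will then establish whether each disrupted gene is responsible.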